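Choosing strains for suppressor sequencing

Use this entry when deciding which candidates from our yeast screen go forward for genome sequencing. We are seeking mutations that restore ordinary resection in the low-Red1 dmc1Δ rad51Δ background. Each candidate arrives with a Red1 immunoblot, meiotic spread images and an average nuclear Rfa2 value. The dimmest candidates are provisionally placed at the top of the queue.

Low-Red1 nuclei often carry large RPA clumps in DAPI-poor areas, so a dim candidate may simply have fewer clumps.

1. Include Red1-matched rad50S controls, because they make breaks and clumps without resection.
2. Record clumps separately, identifying them by size and weak DAPI, since genuine tracks can also be bright.
3. Rerank by background-subtracted Rfa2 on chromatin outside clumps. Leave mask holes unfilled, or clumps return.
4. Require near-baseline corrected rad50S values, because this masking is unvalidated.
5. Confirm shorter tracts by hotspot Southern before sequencing, since it examines the DNA directly.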